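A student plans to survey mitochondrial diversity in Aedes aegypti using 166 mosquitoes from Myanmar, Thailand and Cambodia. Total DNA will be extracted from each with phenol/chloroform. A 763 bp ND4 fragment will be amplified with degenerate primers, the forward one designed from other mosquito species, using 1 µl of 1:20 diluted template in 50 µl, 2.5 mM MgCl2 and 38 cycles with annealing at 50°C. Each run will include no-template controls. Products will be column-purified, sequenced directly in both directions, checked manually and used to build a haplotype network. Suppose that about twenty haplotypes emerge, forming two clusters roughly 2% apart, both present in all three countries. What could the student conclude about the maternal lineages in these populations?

Let's start with what goes into the tube. Total DNA contains both mitochondrial and nuclear genomes, and a haplotype network represents maternal lineages only if every sequence is mitochondrial. So we have to consider nuclear copies of ND4.

In many animals we could set that aside, because mitochondrial DNA outnumbers any single nuclear locus by hundreds to one. But Aedes aegypti has a large, repetitive genome that is unusually rich in mitochondrial insertions, including recent ones. We are also using degenerate primers, one designed from other species, with permissive annealing and 38 cycles. If a primer matches a nuclear copy better than the real target, that copy can overcome its numerical disadvantage. Here that is a substantial risk.

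Would our checks reveal it? No-template controls would stay clean, the products would be the same size, and both sequencing directions would read the same pool. Co-amplification might give double peaks, but manual editing could turn those into false haplotypes, and a dominant nuclear copy could read cleanly. At 2% divergence we have only about 15 differences, which need not include a stop codon or frameshift.

Now we compare explanations. Two real lineages spread by human transport could occur in all three countries, and divergent mitochondrial lineages are plausible in this species. But a widespread nuclear copy, amplified preferentially in some individuals, would give much the same picture.

So we cannot yet conclude that there are two maternal lineages, twenty true haplotypes, or female gene flow between countries. The diversity may well be inflated, and deciding whether both clusters are real requires a test. We should inspect the traces at the sites separating the clusters, compare the sequences with the nuclear assembly, and clone some products to look for both types within one mosquito. Then we should resequence representatives of both clusters from long-range mitochondrial PCR or purified mitochondrial DNA using species-specific primers, and build the network only from confirmed haplotypes.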